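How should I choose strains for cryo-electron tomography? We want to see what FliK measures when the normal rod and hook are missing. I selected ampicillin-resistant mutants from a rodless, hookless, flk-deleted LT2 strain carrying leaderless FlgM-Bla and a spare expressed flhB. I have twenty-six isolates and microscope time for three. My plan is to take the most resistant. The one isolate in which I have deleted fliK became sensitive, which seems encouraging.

Ranking by resistance could have you imaging cells that never switched, or searching for a structure that was never built.

Your spare flhB suppresses the commonest mutant class. Among the rare survivors, around half can carry prl mutations in secY, which allow Sec to export the intact leaderless fusion. The proportion is poorly established, so find yours by deleting fliP from each candidate. Drop everything that remains resistant from the imaging list, and check it for secY changes or a flgA signal-peptide fusion.

Your FliK-dependent isolate is probably flagellar, but that does not mean FliK measured anything. Partial defects in FliQ, FliP or FliR allow FliK-dependent switching with no rod or hook. Slower FliK passage is the likely explanation, although it has not been measured directly.

Sequence those three genes in every isolate that needed fliP. In pore mutants, restoring flk should block late export, and FlgE-Bla or FliK-Bla will usually give reduced ampicillin resistance in a rodless background. Book the microscope for a structure search only if flagellar isolates remain unexplained, and include a pore mutant for comparison.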